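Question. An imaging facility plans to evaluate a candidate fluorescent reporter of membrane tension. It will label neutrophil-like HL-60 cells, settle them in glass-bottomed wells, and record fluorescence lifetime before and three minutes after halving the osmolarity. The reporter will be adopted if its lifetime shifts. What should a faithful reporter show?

Model answer. A standard is useful only if the quantity of interest really changes, and this one presumes that filling an envelope strains it. An envelope with deep creases can accept much more content just by opening them, under nearly the same strain as before.

HL-60 cells are creased in this way. Their volume may almost double, raising apparent area by a factor of about 1.6, while a neutrophil's reserve allows a factor of roughly 2. Tether force can remain unchanged under this shock, probably because the reserve is released so easily. The facility could thus reject a good reporter, or adopt one that senses curvature or osmolarity.

A faithful reporter may show no lasting shift, since mild swelling doesn't guarantee higher tension. Laboratories have obtained conflicting results, so the facility should check its standard by pulling tethers from the same cells before dilution and at three minutes, with an isotonic sham. At constant bending rigidity, the squared force ratio gives the ratio of apparent tension, which includes membrane–cortex adhesion. If that ratio is near 1.0, it should try stronger dilutions, and judge the reporter on intact cells whose force has measurably increased.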